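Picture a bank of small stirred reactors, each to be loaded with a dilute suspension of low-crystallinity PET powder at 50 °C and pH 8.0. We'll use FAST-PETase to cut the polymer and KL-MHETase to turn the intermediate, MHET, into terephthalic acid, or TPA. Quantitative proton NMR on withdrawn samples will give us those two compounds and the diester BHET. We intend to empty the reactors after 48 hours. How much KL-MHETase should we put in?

Use about one molecule of KL-MHETase for every three of FAST-PETase, and judge it by total conversion at 48 hours against FAST-PETase on its own.

You might think that more helper must be better, since MHET is an inhibitor. But with this pair, the more free helper you add, the less plastic you have converted at 24 hours, even while your spectra look cleaner. The intermediate dose takes the lead only somewhere between hours 36 and 48. So expect a slow start, and don't abandon the run over it. The helper may obstruct the hydrolase's cleft or compete for the plastic, and the late gain may reflect relief of inhibition or a longer-lived hydrolase.

Different labs get different results here, so build a check into your run. First, weigh the PET for every reactor and give each the same FAST-PETase loading. Second, set up three conditions in triplicate: no helper, one helper to three hydrolases, and one to one, all by moles. Third, sample every reactor at 24 and 48 hours, stop the reaction, and remove the solids. Fourth, quantify all three products against your internal standard and scale up to moles in the reactor.

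Fifth, add those moles, multiply by 192.2 grams per mole, and divide by the grams of PET you started with. That is conversion. Sixth, divide the moles of TPA by the same sum. That is purity, and you keep it separate, because it can rise while breakdown slows.

If you ever need a one-day harvest, fuse KL-MHETase to the N-terminus of FAST-PETase through a flexible 36-residue linker. At equal molarity, which takes about twice the protein mass, expect roughly a tenth more conversion than the hydrolase alone, with nearly pure TPA.

For our two-day run, compare each mixture with its same-hour control. If the mixtures never lag, add helper as usual within that range. If they still lag at harvest, first try less, or add it after depolymerization. And if they lag and then overtake, load your reactors with the 48-hour winner.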